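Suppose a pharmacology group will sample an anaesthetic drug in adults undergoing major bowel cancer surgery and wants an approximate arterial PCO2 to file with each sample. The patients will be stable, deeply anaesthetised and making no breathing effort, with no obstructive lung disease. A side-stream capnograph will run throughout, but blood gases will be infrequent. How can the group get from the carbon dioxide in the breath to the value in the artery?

Copying the ordinary end-tidal number would put arterial PCO2 (PaCO2) about 5–6 mm Hg too low on average.

To see how, treat the end of a breath as a mixture. Gas from perfused alveoli has a PCO2 near PaCO2, while a fraction f comes from dead space and carries almost none. Then, approximately:

End-tidal PCO2 = (1 − f) × PaCO2

Gap = f × PaCO2

The gap varies between patients and grows with PaCO2, so adding a constant is unreliable. Change how the breath is collected:

1. Confirm that the circulation can tolerate a brief apnoea.
2. Set 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2. Each 6-second cycle now allows 4 seconds for expiration.
3. Hold at end-inspiration for 10 seconds.
4. Read the PCO2 at the end of the first exhalation.
5. Restore the previous settings.

From the mixing equation you might expect only a smaller gap. In fact, the whole average underestimate disappears, and the reading sits about 1–2 mm Hg above the pre-hold PaCO2. In surgical patients the scatter stays much the same, with a standard deviation near 3 mm Hg, and single readings can be about 8 out either way.

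Why does the gap close completely? Nobody knows for certain. Gas may mix during the pause, with collapsed alveoli reopening and slow ones emptying afterwards. Alternatively, CO2 may build up by just enough to offset dilution that is still there. In that case a different dead space, cardiac output or hold length could spoil the agreement. You therefore cannot conclude that f has become zero.

File the post-hold reading with each drug sample as the PaCO2 estimate, keeping the hold at 10 seconds. Draw a blood gas if the patient becomes unstable or hypocapnic, or if an 8 mm Hg error would change treatment.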